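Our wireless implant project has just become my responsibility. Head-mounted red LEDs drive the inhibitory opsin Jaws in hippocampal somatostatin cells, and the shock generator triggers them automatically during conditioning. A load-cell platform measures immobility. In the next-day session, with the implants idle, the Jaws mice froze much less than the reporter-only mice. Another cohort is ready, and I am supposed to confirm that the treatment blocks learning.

A quick replication could report a memory as missing when it is only hard to retrieve. Cells disinhibited during the shocks may hold an association that surfaces when the silencing returns, whatever the light source.

About a day after training, I will therefore run shock-free sessions in an unfamiliar enclosure and the original one, counterbalancing which comes first. I need both because some manipulations restore freezing only in the original setting. Each session gets two minutes with the LEDs idle, three at training settings, and two idle again. The ordinary recall test comes last.

For every animal and enclosure, I will subtract first-period percent freezing from illuminated percent freezing and compare with the reporter mice. I also need a light test before conditioning and Jaws mice shocked without light, to exclude direct effects on movement.

If freezing rises reversibly in either enclosure, and only after pairing, the mice learned. If recall stays poor everywhere despite verified silencing, impaired formation or consolidation becomes plausible. Published results are mixed, so I have to check this on our rig.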